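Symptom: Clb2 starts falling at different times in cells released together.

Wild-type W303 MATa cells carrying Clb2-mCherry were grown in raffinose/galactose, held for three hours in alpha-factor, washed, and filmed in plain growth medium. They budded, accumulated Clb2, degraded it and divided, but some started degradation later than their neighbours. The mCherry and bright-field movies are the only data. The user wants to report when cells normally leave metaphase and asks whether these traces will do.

They will. Use the start of Clb2 decline to time APC/C activation, and read it as normal progression out of metaphase.

That reading becomes unsafe after a long arrest in a microtubule poison such as nocodazole. Kinetochores can then take up to an hour to reattach, and APC/C often switches on before they finish. More than half of the cells that fully degrade Clb2 may slip out in this way, so such experiments need Mad2 localization scored at degradation onset.

These cells were held with alpha-factor, which stops them in G1 without depolymerizing microtubules. They then built their spindles in plain medium. There was no prolonged mitotic arrest and no backlog of detached kinetochores, so proceed as usual.

1. Segment and track each cell, treating mother and bud as one object until they divide.
2. Subtract the background and calculate mean mCherry intensity in every frame.
3. Smooth all traces with the same short window.
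4. Mark the first frame of sustained decline, and inspect some raw traces to confirm that smoothing has not shifted it.
5. Record that time relative to both release and bud emergence. Cells resume the cycle at slightly different times after pheromone removal, and measuring from budding removes much of this spread.
6. Report the median and distribution, listing separately any cells that were lost or had not degraded Clb2 when filming ended.

Label the axis "onset of Clb2 degradation". Some variation between neighbours is expected even after alignment to budding. There is no reason to repeat these movies with a Mad2 reporter or to apply a slippage correction taken from drug washout experiments.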